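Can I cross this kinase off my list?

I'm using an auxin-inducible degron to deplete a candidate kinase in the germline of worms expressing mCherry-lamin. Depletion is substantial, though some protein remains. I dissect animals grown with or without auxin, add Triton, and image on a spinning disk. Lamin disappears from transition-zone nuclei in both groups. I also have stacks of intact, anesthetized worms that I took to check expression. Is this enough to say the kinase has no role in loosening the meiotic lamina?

Not yet. Your intact-worm stacks may hold the answer. Partial depletion could leave enough phosphorylation for Triton to remove lamin, yet too little for lamin's normal shift from the envelope to the nucleoplasm. Your wash would look the same either way.

Pick the middle slice of each mitotic and transition-zone nucleus, without projecting, and make sure the interior is above background. Divide mean rim intensity by mean interior intensity, subtracting background from both first. Then divide each gonad's average transition-zone ratio by its average mitotic ratio. Controls should come out below 1. Test these values directly between groups, one value per gonad, and include auxin-treated worms lacking the degron.

If depletion pushes the value toward 1, the kinase contributes despite the normal washout. If both assays look normal, and a CHK-2-deficient control retains its lamin, report no detectable effect at this level of depletion.

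The ratio's extra sensitivity has only been inferred from a few mutants, so check that your setup separates normal from CHK-2-deficient gonads. A positive result also won't prove that your kinase phosphorylates lamin itself.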